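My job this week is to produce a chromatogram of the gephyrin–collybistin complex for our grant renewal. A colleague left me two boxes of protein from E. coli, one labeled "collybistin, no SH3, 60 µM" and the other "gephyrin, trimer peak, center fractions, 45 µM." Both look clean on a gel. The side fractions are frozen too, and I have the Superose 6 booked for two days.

The words "trimer peak" worry me. Without lipid, trimers should run apart from collybistin despite the SH3 deletion, probably because their E domains rarely dimerize. I will thaw the higher oligomers near 1.2 MDa and try both pools with collybistin, with and without detergent-solubilized Folch I brain lipids, at about 17 µM each. Either change should give a void complex, apparently above 5 MDa, and both together should give the most. The evidence is slim, so I will check the bands and run each protein alone with lipid.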